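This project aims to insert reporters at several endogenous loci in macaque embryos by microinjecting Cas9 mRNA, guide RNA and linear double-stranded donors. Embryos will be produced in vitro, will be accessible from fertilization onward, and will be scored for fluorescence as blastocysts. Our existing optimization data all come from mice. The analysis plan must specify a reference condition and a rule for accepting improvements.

Inject at the two-pronuclear zygote stage as the reference condition. Although delaying until two cells helps in mice, expect it to lower macaque knock-in substantially, with further loss at four cells despite the approach of genome activation. Seek improvement by suppressing competing end joining, using CasRx mRNA at 100 ng/µl plus three POLQ guides at 50 ng/µl apiece. Assess positive blastocysts per injected embryo against control guides in three or more split collections. Because the stage preference is provisional, accept later injection if it surpasses concurrent zygotes.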